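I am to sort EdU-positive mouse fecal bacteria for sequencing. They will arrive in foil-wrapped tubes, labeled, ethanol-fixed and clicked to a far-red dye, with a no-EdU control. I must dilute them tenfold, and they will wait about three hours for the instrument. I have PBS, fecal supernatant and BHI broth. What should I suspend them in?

Fading is the first worry, but the foil keeps the light off. More interesting is the prospect of hours in a poor fluid, since underfed cells do less and can be mistaken for inactive ones. That happens during labeling: diluted fecal supernatant gives essentially no EdU signal in three hours, probably because it cannot support replication. At that stage I would mix it 1:1 with reduced BHI, and read the result as replication potential.

But a food shortage needs living cells with work still to do. Mine will be fixed, with the EdU already in their DNA and the dye covalently attached. Nothing that I feed them could change which ones are positive. I will use ordinary filtered PBS, counterstain with SYBR Green, set the gate on the no-EdU control, and sort as usual, with no broth added.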